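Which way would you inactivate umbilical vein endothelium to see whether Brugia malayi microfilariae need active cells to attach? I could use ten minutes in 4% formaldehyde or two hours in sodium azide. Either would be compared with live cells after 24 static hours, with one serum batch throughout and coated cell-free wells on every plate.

Worms sticking to plastic is the obvious worry, but your cell-free wells will reveal that. More important is that either reference is itself a treatment, and one that drives the readout upward will shrink or invert the difference you want. In migration assays, cells in supposedly even attractant can drift directionally, possibly along a residual gradient, so subtracting them conceals real guidance.

Formaldehyde carries that risk here. It can increase attachment by an order of magnitude or more, perhaps through cross-linking, so activity would seem to hinder binding. This isn't seen consistently across labs, so check with a few fixed wells, read purely as a surface modification.

Choose azide for the real comparison. Titrate to the lowest dose that shuts down metabolism while leaving the sheet confluent, treat at 37°C, and wash five times with warm buffered saline. Confirm normal worm movement, then measure cell activity and coverage immediately and at 24 hours, since recovered cells would make activity look dispensable.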